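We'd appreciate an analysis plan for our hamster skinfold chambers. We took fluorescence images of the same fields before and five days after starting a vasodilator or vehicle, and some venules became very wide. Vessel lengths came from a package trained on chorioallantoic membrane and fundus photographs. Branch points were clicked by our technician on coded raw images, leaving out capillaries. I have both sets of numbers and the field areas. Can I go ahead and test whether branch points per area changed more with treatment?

Yes, you can use those counts. Very wide venules cause trouble when a package like yours supplies the junctions, because it may trace a single lumen as a network and mark forks more than once. Dilation then looks like new branching, even though lengths seem right. Your branch points were clicked by a person on raw images, so the package never contributed to them. Your denominator is field area, which is also independent of its tracing. Auditing its junctions would add nothing to this comparison.

Follow the ordinary analysis for repeated measurements.

1. While the images are still coded, apply your usual exclusions for poor focus, movement or chamber damage. Keep fields that are usable at both visits, and record what you drop.

2. Match each count to its animal, visit and field area, and look for missing or duplicated rows.

3. For each hamster at each visit, divide the sum of branch points by the sum of field areas. This gives branch points per square millimetre, provided the areas are in those units.

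4. Subtract each hamster's baseline density from its day 5 density. The animal is your experimental unit, because fields in one chamber are not independent.

5. Reveal the groups and plot every animal's two values joined by a line. Look at the spread of the changes and check any extreme value for an entry error.

6. Compare the changes between vasodilator and vehicle using the test you planned. If none was specified and the changes are roughly normal, Welch's t-test is a reasonable choice. Report the difference in mean change, its 95% confidence interval and the number of animals per group.

7. State in your methods that one blinded rater counted the junctions, and give the rule used to exclude capillaries. Raters draw that boundary differently, and your conclusion applies to the visible vessels that met your rule.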